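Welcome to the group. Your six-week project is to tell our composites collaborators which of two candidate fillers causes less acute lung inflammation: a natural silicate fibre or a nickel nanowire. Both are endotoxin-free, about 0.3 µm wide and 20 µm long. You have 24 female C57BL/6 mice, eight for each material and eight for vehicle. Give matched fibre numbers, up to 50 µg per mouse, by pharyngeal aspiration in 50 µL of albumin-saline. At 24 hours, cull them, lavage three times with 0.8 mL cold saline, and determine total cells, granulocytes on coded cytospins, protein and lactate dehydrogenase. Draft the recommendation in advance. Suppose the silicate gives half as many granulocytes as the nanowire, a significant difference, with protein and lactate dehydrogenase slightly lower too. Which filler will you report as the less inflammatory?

A twofold granulocyte difference points to the silicate, provided the comparison is fair. Endotoxin is excluded, dimensions are matched and slides are coded. Nickel is roughly three times as dense as a typical silicate, so equal numbers mean more nickel by mass, but number is a defensible basis for comparing fibres. Either material might interfere with the protein or lactate dehydrogenase assay, though that wouldn't explain the cell counts.

The harder question is whether the wash represents the lung. Lavage works best for compact particles that spread through the alveoli and recruit cells which rinse out freely. These fibres are longer than a mouse macrophage can readily enclose. They can lodge at small airway branches and gather cells into adherent clumps, while inflammation in the surrounding tissue is not sampled at all. A material that holds cells in place or plugs airways could give a lower count despite an equal or worse reaction.

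Matching the dimensions should make much of that loss common to both groups, which is why I wouldn't predict a reversal. It doesn't guarantee equal recovery, however, because a mineral fibre and a metal wire can differ in bundling and surface adhesion. The slightly lower protein and enzyme values are consistent with less injury, but they come from the same wash and would also miss an obstructed region. Nickel is a plausible irritant in its own right, so the straightforward reading remains the likelier one, and checking it needs no extra mice.

I would report the silicate as less inflammatory at 24 hours per fibre, with moderate confidence. Inflation-fix the lungs after lavage and have coded sections scored before sending that recommendation, withholding it if the silicate shows more retained inflammation. State also that this ranking says nothing about long-term safety, since a durable fibre of these dimensions could carry an asbestos-like hazard.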